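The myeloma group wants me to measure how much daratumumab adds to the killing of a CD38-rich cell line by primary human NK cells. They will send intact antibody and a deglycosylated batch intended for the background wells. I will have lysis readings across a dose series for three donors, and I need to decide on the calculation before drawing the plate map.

To measure what antibody adds, I need to subtract each donor's lysis with NK cells and targets alone. I know that deglycosylated trastuzumab can retain high-dose killing with primary CD56+ cells on HER2-rich targets. Whether that carries over to daratumumab is uncertain, but subtracting an active batch would hide part of the answer.

I will therefore run their batch beside the parent through the top dose, with effector-free wells too. It gets negative-control status only where it matches my no-antibody baseline in all three donors while the intact antibody kills.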